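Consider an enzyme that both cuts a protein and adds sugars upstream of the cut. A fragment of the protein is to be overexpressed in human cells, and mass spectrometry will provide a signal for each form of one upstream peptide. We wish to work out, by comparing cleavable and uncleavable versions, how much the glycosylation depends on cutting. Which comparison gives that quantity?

Each signal scales with the amount of peptide recovered. Dividing it by the sum over all forms, including the unmodified one, cancels that amount and gives a glycoform fraction, f.

At matched expression, write f(mutant) − f(wild type) = C + M, where C is the effect of losing cleavage and M covers the mutation's other effects. Reading the difference as C assumes that M is zero.

For O-GlcNAc transferase and a single-repeat HCF-1 fragment in HEK 293 cells, cleavage-site substitutions lower glycosylation, whereas a docking mutant and a full recognition-sequence deletion barely change it. All abolish cleavage and so share C. Assuming that the latter two do not each happen to cancel it, C is near zero, and the drop belongs to M. Enzyme trapping is its probable source.

For another enzyme, full-length protein or native expression, check wild type against both kinds of mutant in replicate, because lost docking could also reduce recruitment. Unless the docking mutant lowers glycosylation too, estimate C from it, verify that it is uncut, and confirm with the deletion.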